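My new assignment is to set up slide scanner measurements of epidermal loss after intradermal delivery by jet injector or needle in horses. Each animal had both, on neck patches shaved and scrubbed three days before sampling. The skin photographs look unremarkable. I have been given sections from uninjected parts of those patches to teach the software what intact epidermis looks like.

Those reference sections may themselves be ulcerated. Shaving and scrubbing can leave horse skin microscopically broken and inflamed for days, whatever the photographs show. I will define intact epidermis using untouched skin, then measure the uninjected sections blind as preparation background. Within each horse, only loss beyond that background can be assigned to delivery. If the background is ulcerated, equal readings cannot show that either device spares the epidermis, since its damage could be hidden. Ulcer frequency is poorly known, so I will inspect our references by eye first.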